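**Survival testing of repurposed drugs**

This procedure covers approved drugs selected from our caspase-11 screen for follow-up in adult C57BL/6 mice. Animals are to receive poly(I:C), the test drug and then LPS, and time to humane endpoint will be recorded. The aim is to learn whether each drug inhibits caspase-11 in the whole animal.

1. **Use a challenge that kills primed *Tlr4*−/− mice.** Start with 25 mg/kg LPS in PBS, seven hours after 10 mg/kg low-molecular-weight poly(I:C), injecting both intraperitoneally. Weaker challenges require TLR4, so drugs that block it can score as hits.
2. **Verify the dose for each colony, LPS lot and schedule.** The threshold may move. Small wild-type and *Tlr4*−/− groups must both reliably reach endpoints, and *Casp11*−/− mice must fare better than wild type. Increase the dose if *Tlr4*−/− mice recover. If nothing qualifies, do not infer a target from survival.
3. **Power for partial rescue.** Roughly three quarters of *Casp11*−/− mice die at this dose. Reducing LPS to save more restores the ambiguity.
4. **Give drug, vehicle and inactive analog to wild-type and *Tlr4*−/− mice.** A benefit in animals lacking TLR4 cannot come from blocking it.
5. **Monitor past 48 hours.** TLR4 blockade can postpone death without preventing it.
6. **Confirm the target biochemically.** Survival alone cannot name it. Advance drugs that both rescue *Tlr4*−/− mice and bind or inhibit caspase-11.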